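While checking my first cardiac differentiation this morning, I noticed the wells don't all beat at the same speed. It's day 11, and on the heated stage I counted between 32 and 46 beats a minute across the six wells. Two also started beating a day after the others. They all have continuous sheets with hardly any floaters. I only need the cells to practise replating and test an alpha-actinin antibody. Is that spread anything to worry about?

No, that spread is normal. Rates of 32 to 46 beats a minute are unremarkable at day 11, and wells often start a day or two apart. Continuous beating sheets with few floaters are a very good first result.

Small differences in density and cell composition affect the rate, as does cooling while you count. Keep feeding every two to three days with your usual maintenance medium.

You can practise replating at around days 12 to 15, while the sheets are still fairly easy to dissociate. Start with one well so you have spares. Rinse with calcium-free PBS, add TrypLE for about 8 to 15 minutes at 37°C, and pipette gently. If the sheet resists, give it longer rather than pipetting harder. Dilute in medium, spin at 200 g for five minutes, and resuspend in RPMI/B27 with 10% serum or serum replacement and 5 to 10 µM Y-27632.

Seed about 25,000 to 50,000 cells per cm² on Matrigel-coated coverslips and return to normal medium the next day. They may take a few days to beat again.

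Allow four to seven days for the sarcomeres to rebuild, then fix in 4% paraformaldehyde for 15 minutes and permeabilise with 0.1% Triton. Include a coverslip without primary antibody, and look for regular stripes just under 2 µm apart.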